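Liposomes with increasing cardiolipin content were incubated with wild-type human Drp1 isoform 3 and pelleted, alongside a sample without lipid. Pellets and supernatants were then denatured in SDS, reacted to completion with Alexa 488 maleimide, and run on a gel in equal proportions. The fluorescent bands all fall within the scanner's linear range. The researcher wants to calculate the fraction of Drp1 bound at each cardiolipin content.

The usual approach treats fluorescence as a measure of protein amount, which misleads when a label changes how Drp1 behaves on membranes. Alexa 488 maleimide can destroy lipid-stimulated activity and sometimes binding. Findings on such probes vary by laboratory, so anyone labeling before an assay should test their conjugate alone. In this experiment, however, the dye was attached after binding, separation and denaturation. It could not have influenced which molecules pelleted, and the ordinary calculation holds.

Every denatured molecule offers the same cysteines, so complete labeling gives the same average signal per molecule, c. After background subtraction, the pellet band has intensity P = c × pelleted molecules, and the supernatant band has intensity S = c × soluble molecules. Because equal proportions were loaded, c cancels and the pelleted fraction is f = P/(P + S).

Some Drp1 sediments without membranes. Calculate that fraction, f₀, from the lipid-free sample, and report f − f₀ as the lipid-dependent bound fraction. Plot this against cardiolipin content, using independent incubations to estimate the error.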